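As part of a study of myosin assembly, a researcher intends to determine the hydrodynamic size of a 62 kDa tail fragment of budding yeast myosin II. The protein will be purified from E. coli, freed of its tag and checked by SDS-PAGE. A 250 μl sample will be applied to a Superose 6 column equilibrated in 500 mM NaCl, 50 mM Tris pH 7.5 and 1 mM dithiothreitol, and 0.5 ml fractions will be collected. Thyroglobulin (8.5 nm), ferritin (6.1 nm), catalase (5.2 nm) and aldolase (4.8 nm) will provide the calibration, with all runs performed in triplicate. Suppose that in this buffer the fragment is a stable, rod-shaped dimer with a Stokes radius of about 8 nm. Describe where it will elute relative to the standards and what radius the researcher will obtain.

On entering the column, the dimer finds itself in the buffer in which it is stipulated to be stable. Over the next several tens of minutes it is diluted severalfold, but a stable coiled coil will remain paired. The high salt suppresses both electrostatic association between tails and ionic binding to the matrix, while dithiothreitol prevents disulfide cross-linking. The species reaching the outlet is therefore the one that was loaded, and waiting in a collection tube cannot alter its elution position.

As it travels, the rod tumbles and diffuses into whichever pores admit it. If it and thyroglobulin were excluded from nearly all of them, both would emerge at the void volume and their sizes could not be distinguished. Superose 6, however, fractionates globular proteins up to about 5 MDa. Thyroglobulin, at 669 kDa, lies well inside that range, and an 8 nm particle also has access to a substantial share of the pore volume. Exclusion would require a much larger particle.

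A rod does not sample pores exactly as a sphere does, so its chromatographic radius can differ somewhat from its true Stokes radius. This is likely to be a modest bias, whereas placing it alongside ferritin would require an underestimate of nearly a quarter. The 0.5 ml fractions also limit precision, although the absorbance trace or a fit across fractions will locate the peak more finely.

The fragment should thus elute as a single included peak just after thyroglobulin, overlapping it and perhaps peaking in the same or the next fraction, and ahead of ferritin, catalase and aldolase. Interpolation will give a Stokes radius of about 8 nm, with a rough uncertainty of 0.5–1 nm. Although the dimer weighs only 124 kDa, it will run like a globular protein several times heavier because it is elongated.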